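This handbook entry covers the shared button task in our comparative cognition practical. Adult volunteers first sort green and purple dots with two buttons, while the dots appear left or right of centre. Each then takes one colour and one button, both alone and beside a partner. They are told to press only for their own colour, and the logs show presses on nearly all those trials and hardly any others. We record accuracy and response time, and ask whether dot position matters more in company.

Run the standard comparison of compatibility effects, using the solo sessions as they stand. A solo control fails when subjects carry over a habit of responding on every trial, as animals trained only on two choices may do. With balanced trials they score 50% at both compatibility levels, which forces a zero difference and makes the joint effect look social. Our volunteers press for their own colour and let the other pass, so that cause is absent and go/no-go training would add nothing.

1. Report absolute accuracy and press rates for the assigned colour (H) and the other colour (F), by person and condition. These come straight from the existing logs and let readers see that H far exceeds F.
2. Code each own-colour trial as compatible when the dot appears on the side of that person's button, and as incompatible otherwise. Use the same rule alone and in company so that the effects are comparable.
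3. Calculate compatible minus incompatible accuracy, and incompatible minus compatible time for correct presses. Adults make few errors, so timing is usually the more sensitive measure.
4. Fit a binomial mixed model for accuracy and a suitable mixed model for response time. Include compatibility, condition and their interaction, with participant as a random effect, because trials from one person are not independent.
5. Read the interaction and its confidence interval in the usual way. It directly tests whether company changes the effect, and a small solo estimate here is a real measurement.
6. Match the conclusion to the design. A solo effect shows that a partner is unnecessary. An effect confined to pairs needs a matched nonsocial control before it is credited to co-representation, since a neighbour also provides a spatial reference.

Published findings on these tasks are mixed, so check the pattern in each class's data before describing it as typical.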